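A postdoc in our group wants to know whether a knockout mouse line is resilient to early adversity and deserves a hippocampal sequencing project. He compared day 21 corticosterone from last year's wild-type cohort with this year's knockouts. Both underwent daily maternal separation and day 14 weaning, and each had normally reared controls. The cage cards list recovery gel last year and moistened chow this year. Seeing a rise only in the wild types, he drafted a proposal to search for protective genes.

Calling the knockouts resilient would credit the gene with something the food could explain entirely. Wild-type pups on moistened chow also tend to have near-control weight and resting corticosterone. Low-protein, vitamin-free gel lowers weight and raises the hormone, plausibly through malnutrition. Because genotype and diet changed together, no adjustment to last year's effect can separate them.

Before sequencing, he should check the gel's composition and plot corticosterone against weight by diet and sex. A rise confined to small pups would suggest a nutritional contribution without proving it.

He should then run both genotypes concurrently on one diet, each with normally reared controls and growth-related humane endpoints, and test the genotype-by-treatment interaction using litter means. The diet evidence is narrow, so he should first pilot several wild-type litters per condition to confirm that there is a rise to protect against.

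If chow produces none, he can study stress reactivity or behavior. If he uses gel, any protection concerns combined separation and nutritional stress. Attributing it to separation also requires unseparated pups weaned early onto that gel.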